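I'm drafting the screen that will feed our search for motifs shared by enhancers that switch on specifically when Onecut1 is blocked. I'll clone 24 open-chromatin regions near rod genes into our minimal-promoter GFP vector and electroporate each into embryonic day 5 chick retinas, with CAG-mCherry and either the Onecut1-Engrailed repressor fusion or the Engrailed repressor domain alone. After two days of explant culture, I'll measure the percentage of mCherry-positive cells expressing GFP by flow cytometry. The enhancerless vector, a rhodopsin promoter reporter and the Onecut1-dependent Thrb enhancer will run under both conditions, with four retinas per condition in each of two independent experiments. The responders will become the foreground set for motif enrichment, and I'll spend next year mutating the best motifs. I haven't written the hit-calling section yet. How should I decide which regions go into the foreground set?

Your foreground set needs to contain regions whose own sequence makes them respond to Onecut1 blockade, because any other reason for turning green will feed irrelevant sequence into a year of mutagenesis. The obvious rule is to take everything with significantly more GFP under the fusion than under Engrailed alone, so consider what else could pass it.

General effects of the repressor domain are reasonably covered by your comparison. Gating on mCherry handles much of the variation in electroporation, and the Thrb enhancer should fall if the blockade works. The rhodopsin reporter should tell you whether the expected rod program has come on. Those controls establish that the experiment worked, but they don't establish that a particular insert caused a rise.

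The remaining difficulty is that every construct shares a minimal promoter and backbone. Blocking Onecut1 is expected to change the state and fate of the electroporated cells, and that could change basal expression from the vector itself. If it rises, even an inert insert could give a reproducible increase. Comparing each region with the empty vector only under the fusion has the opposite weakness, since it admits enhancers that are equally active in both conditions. So could the empty vector's own change measure a general rise? Probably not, because it should give almost no positive cells in either condition. If the fusion made every working enhancer somewhat more active, the vector could stay flat while most of your regions rose. Rhodopsin and Thrb can't measure that background either, since both are expected to respond specifically.

You need an enhancer that is active but has no reason to care about Onecut1. I would add one from an unrelated retinal cell type, such as bipolar cells, or several if you can, in the same backbone and under both effectors. Confirm that it gives countable signal at two days.

Then admit a region only if it rises significantly and its fold change clearly exceeds the reference's in both experiments. Test this as a reporter by effector interaction on log percentages, correcting across the 24 regions. Anything that rises about as much as the reference stays out, however small its p value, because its motifs may have nothing to do with a specific response.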